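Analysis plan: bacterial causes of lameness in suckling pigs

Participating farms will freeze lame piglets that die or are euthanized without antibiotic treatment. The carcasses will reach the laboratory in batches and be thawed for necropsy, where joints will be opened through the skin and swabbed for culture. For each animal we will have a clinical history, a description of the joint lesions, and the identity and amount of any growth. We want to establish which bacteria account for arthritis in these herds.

Every site will receive 70% alcohol before it is flamed. A brief flame alone can miss bacteria in hair and skin folds, while freezing may help them penetrate the skin and thawing lets them multiply. On the plate, they can hide a pathogen or be mistaken for one. We expect alcohol to roughly halve mixed cultures but leave a substantial share, so we will also take controls.

Sampling will proceed as follows.

1. Thaw carcasses cold, and sample before opening body cavities.
2. Choose the two worst joints and, where available, a normal-looking opposite joint. Sample this control first.
3. Remove dirt and apply 70% alcohol to the skin.
4. Let it evaporate, and move the bottle and wipes away.
5. Flame with a Bunsen burner for 2–4 seconds.
6. Incise with a fresh sterile blade and swab the synovial membrane, avoiding the cut edges.
7. Open the joint fully and record lesions. Dispatch swabs in Amies medium that day.

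Starting with the first batch, we will calculate the mixed fraction as mixed cultures divided by joints sampled. It will be reported separately for affected joints, controls and each joint type, with fetlocks and toes expected to fare worst. If it remains high, we will consider aspiration under sedation or immediately after euthanasia.

Each organism's frequency will then be compared between affected and control joints. Similar frequencies give little support for a causal role, even for *Staphylococcus hyicus*, which both lives on skin and causes arthritis. Moderate or profuse pure growth of a known pathogen from a joint with lesions will count most, and doubtful cases will go to histology.

Mixed growth is only a proxy for contamination, and normal-looking joints may be infected. Evidence for the size of the alcohol benefit is limited, so we will judge the preparation by our own mixed fractions.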